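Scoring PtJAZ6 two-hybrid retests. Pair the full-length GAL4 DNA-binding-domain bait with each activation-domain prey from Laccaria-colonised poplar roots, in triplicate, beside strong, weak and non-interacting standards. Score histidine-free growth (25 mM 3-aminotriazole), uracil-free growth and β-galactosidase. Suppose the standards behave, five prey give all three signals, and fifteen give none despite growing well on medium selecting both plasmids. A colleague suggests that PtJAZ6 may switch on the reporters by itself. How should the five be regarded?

Self-activation by a bait is a reasonable concern, because it could turn on all three reporters together, and the standards cannot exclude it since they carry different baits. The informative comparison is with the fifteen negative pairings. These contain the same PtJAZ6 fusion, grow with both plasmids selected, and face the same reporter tests. A bait active enough to overcome 25 mM 3-aminotriazole, support uracil-free growth and produce β-galactosidase should do so in essentially all twenty. Otherwise, fifteen different prey would each have to suppress it, which is implausible. Any basal activity is therefore below the scoring threshold.

What does differ between positives and negatives is the prey. An occasional activation-domain fusion can activate reporters without the bait, by binding promoter DNA or the GAL4 DNA-binding domain. This is unlikely to explain five prey activating all three reporters, although pairing each with empty bait vector would identify any individual offender.

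The five should be regarded as reproducible, prey-dependent two-hybrid positives and credible candidate PtJAZ6 partners. The colleague's explanation is contradicted by the fifteen negatives. The empty-vector check would complete the yeast evidence, while association in poplar roots would need independent confirmation.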